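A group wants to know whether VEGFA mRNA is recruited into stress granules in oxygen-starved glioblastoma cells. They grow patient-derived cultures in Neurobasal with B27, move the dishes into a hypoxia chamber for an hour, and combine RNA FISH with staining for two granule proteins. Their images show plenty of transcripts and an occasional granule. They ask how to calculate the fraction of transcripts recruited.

The recruited fraction is the number of transcripts inside granules divided by all cytoplasmic transcripts. If cells carry similar transcript numbers, this is roughly p × r, where p is the fraction of cells with granules and r is the recruited fraction within those cells.

A small p therefore makes any transcript look poorly recruited, and leaves few cells from which to estimate r. But p depends on the medium as well as on oxygen. Neurobasal supplies about 0.23 mM sodium pyruvate, which can prevent hypoxic granules from assembling.

It follows that the exposure needs repeating before recruitment is calculated. Rinse the cells into serum-free, pyruvate-free, high-glucose DMEM with glutamine. An hour later, remove half the medium, give one hour below 1% oxygen, and fix immediately. Most cells may then have granules. Give normoxic controls the same medium changes, outline granules using both proteins, and report p and r separately.

Evidence for this inhibition is narrow, so include dishes with 1 mM pyruvate restored. If p falls again, pyruvate limits assembly in these cultures.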